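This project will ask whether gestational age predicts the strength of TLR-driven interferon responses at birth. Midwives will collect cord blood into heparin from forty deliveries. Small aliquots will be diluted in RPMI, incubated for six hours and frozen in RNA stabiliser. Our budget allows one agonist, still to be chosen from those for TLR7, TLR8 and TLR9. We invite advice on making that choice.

The candidates are listed by receptor, which hides the fact that they are different kinds of molecule. Ligands that perform well on purified cells can perform differently in a complex fluid, and one chemical class may be affected while another is spared.

Here the fluid is cord blood, and the list includes both oligonucleotides and small molecules. An unsuitable choice could flatten every sample's interferon response, which would be easy to blame on neonatal immaturity.

In adult acid-citrate-dextrose blood at six hours, the oligonucleotides CpG-C and ORN-8L can drive mostly IL-1/NF-κB genes with little sign of interferon, whereas the small molecules R837 and R848 give interferon signatures. A role for plasma is conjectural. Published experience is inconsistent, and for heparinised cord blood this is only grounds for suspicion.

I would provisionally choose R848 and confirm it on a few cords, with unstimulated and recombinant IFN-α wells. Look for at least twofold induction of IFIT1, ISG15, MX1 and RSAD2, scoring inflammatory genes separately. Consider an oligonucleotide only after titrating it in matched cord blood and mononuclear cells, and seeing those genes rise in the blood itself.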